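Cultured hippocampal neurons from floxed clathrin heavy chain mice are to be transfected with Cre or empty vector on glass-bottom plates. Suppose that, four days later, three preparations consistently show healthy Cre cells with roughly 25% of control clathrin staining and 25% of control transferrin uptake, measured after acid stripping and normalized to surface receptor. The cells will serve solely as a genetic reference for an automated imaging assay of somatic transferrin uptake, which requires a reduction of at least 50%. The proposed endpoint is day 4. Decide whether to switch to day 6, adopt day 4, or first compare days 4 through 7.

Transferrin uptake at 25% of control is a 75% reduction, which exceeds the assay's requirement by 25 percentage points. Residual uptake would have to double before the reference failed, and three preparations have given the same result. The matching fall in clathrin staining supports the intended mechanism.

The argument for waiting is that clathrin heavy chain is long-lived, and neurons do not dilute it by division. The remaining quarter may well be protein made before recombination, so day 6 could give deeper depletion. That would matter if the cells were meant to show that some process is independent of clathrin, since residual protein could sustain it. Here they only need to provide reliably reduced somatic transferrin uptake, which has been measured directly. Further depletion also risks impairing neuronal health, making low uptake harder to attribute to a specific endocytic defect.

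The main ways the present result could mislead are already addressed. Acid stripping removes surface-bound transferrin that would otherwise be counted as internalized. Normalization to surface receptor accounts for differences in available binding sites, including the receptor accumulation expected when endocytosis slows. The Cre cells are healthy, so general deterioration is an unlikely explanation for their low uptake. Transfection reaches only some neurons, but the measurements concern the Cre cells themselves, and the need to identify those cells would be the same on any day.

A comparison of days 4 through 7 would describe the depletion kinetics, at the cost of more cultures and imaging. Yet finding a larger reduction later would not make day 4 inadequate, and finding toxicity later would simply favor the current endpoint. Neither outcome would change the choice for a reference that already meets its specification reproducibly. Adopt day 4.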